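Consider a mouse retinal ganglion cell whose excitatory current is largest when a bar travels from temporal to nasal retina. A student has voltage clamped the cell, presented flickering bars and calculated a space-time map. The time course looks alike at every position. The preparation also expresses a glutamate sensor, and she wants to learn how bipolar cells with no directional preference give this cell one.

Map each input separately, in both space and time. Inputs with matching kinetics can generate nearly as much selectivity through size, orientation or surround differences, which the pooled current conceals. Image small dendritic regions during 20 µm bar noise at several orientations. Average each region's responses by bar position, then measure time course, width at half maximum, elongation and flanks. Regress these against temporal-to-nasal position; a size mechanism predicts wider fields nasally. Because support comes from models, verify that the summed fitted inputs predict fresh motion responses and that equalizing the suspected property weakens selectivity.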